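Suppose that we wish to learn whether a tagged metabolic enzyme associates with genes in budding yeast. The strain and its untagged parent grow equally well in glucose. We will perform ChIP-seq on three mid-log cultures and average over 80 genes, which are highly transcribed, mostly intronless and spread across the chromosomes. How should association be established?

The chosen group is extreme in a respect other than the one under test. If that trait feeds the measurement, the group will stand out regardless. Thus spinally injured mice can walk worse than others despite better motor capacity, probably because pain also shortens a stride.

Here heavy transcription could affect read counts as pain affects gait. Active chromatin is probably recovered more readily, so an enzyme that never visits these genes might seem bound.

Begin with matched input, since at some mammalian sites it alone gives a two- to threefold bump that IgG misses. Its size in these cultures must be measured. Sequence input to similar depth, profile it at the test genes and length-matched control genes, and test whether ChIP-to-input ratios differ. Passing that test is not enough, because even mock ChIP can exceed input at highly transcribed yeast genes. Check that input isn't depleted there, then repeat the ChIP with the same antibody in the untagged parent. Claim association only if the enrichment disappears.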